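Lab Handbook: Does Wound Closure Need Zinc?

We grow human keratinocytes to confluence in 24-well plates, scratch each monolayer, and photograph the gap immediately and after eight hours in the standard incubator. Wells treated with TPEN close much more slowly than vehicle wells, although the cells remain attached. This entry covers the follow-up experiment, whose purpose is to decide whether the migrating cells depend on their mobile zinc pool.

Most people would first add zinc back and take restored closure as proof. That rescue is expected even if the cells need copper. TPEN can strip tightly bound Cu(I) because oxygen traps the captured metal as Cu(II). Zinc occupies TPEN and dissociates slowly, so it protects copper too. The oxygen dependence is established in buffer and should weaken under hypoxia, but assume it applies in our incubator.

1. Pilot viability over the full eight hours with TPEN, PSP-2 and copper-loaded PSP-2, because dying cells also fail to close gaps. In fibroblasts, expect 10 µM PSP-2 for five hours to remove about half the copper. Keratinocytes and longer exposures need their own titration.

2. Run vehicle, TPEN, PSP-2, and PSP-2 preloaded with equimolar Cu(I) on the same plate. This is the essential step. PSP-2 enters cells and binds Cu(I) selectively, while its loaded form tests whether any effect requires copper binding. Do not substitute bathocuproine disulfonate, which cannot enter cells.

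3. Give leftover wells to extra doses or zinc-loaded TPEN. The latter has low priority because it shows only whether unoccupied chelator is required.

4. Where material permits, measure zinc, copper, iron and manganese in matched cultures by inductively coupled plasma mass spectrometry. TPEN can lower all four, and a negative PSP-2 result means little unless copper fell.

5. Compare closure across the treatments. If PSP-2 slows it and copper loading removes that effect, report that copper is implicated and that the TPEN result cannot be assigned to zinc. Zinc may still contribute. If only TPEN slows it despite confirmed copper depletion by PSP-2, zinc is more plausible. If loaded chelators slow it, suspect effects unrelated to metal removal.

6. Confirm any zinc assignment by zinc imaging or transporter manipulation, because manganese and iron remain candidates.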